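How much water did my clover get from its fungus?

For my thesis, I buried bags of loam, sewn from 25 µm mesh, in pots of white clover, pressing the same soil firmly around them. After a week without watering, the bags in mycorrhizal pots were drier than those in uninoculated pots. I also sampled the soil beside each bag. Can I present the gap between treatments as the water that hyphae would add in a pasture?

Not yet. Even firmly packed loam can disconnect from mesh while drying, and hyphae may simply reconnect it.

Saturate fungus-free cores with and without mesh across the middle, then let their tops evaporate while logging tensiometers on either side. Convert moisture beside each bag to potential with a retention curve, find that upper reading, and convert the corresponding lower readings into predicted bag moistures.

Uninoculated bags should match the mesh prediction. Mycorrhizal bags suggest extra water only if drier than the no-mesh prediction. Until you check, your gap describes only your apparatus.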